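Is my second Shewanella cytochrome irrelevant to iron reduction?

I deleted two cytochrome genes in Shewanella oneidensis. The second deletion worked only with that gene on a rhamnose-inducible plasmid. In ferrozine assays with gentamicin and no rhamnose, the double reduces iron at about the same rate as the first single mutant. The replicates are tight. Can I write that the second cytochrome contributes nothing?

That conclusion could dismiss a protein that is still doing the work. Basal expression from your plasmid may supply enough cytochrome to give the single mutant's rate, and replicates would all share that bias.

You may not need the plasmid anymore, since allelic exchange can miss perfectly viable mutants. Save a stock, then subculture several lines in rich medium without gentamicin or rhamnose. Patch colonies from each transfer onto plates with and without the drug, and take the earliest sensitive ones. Use PCR to confirm both deletions and the absence of the plasmid and its insert.

Next, compare genome sequences from the original parent, your current strain and the cured isolates. Should something else be mutated, check whether expressing the intact version impairs growth and whether disrupting it alone alters iron reduction. Then repeat the assay beside plasmid-free wild type and singles, with no drug or inducer, tracking growth too.

How often this works is unknown. If a control loses the plasmid easily and your double will not, or cured cells are very sick or need suppressors, report a depletion with measured cytochrome levels.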